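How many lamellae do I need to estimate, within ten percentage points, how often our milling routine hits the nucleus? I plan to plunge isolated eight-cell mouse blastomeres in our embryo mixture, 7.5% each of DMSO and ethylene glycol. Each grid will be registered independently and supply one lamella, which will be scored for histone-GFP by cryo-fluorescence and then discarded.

Lamellae sharing a registration error would be the usual worry, but yours each come from a separately registered grid.

You are also giving a small specimen protection meant for a large one, which can hide a cost. These cells vitrify in 2.33% of each agent, though not in 1.75%, and people averaging proteins should work down to that threshold because the excess weakens electron contrast. That loss may well occur in your lamellae too. It can only change an answer read from electron images, however, and yours comes from fluorescence.

Keep your mixture and use the ordinary binomial calculation. At the least favourable hit rate, one half, about 100 lamellae give a 95% interval of ten points either way.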